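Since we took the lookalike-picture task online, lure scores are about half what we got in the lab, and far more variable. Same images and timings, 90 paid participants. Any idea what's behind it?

Most likely a subset of your online participants weren't attending or didn't understand the task, which would both lower the mean and widen the spread. Plot each person's lure score against ordinary recognition ("old" to repeats minus "old" to new items) to separate the likely causes.

1. If both scores are poor, suspect inattention, especially alongside missed study trials, responses under 300 ms or long runs of one key. Add attention checks, log tab switching, and recruit people with high approval ratings.

2. If recognition is good but "similar" is rarely or indiscriminately used, they probably misunderstood it without an experimenter to explain. Add example pairs and a practice with feedback that they must pass.

3. If lures suffer mainly on small screens or slow connections, the details weren't visible. Require a computer, fix the picture size and preload all images.

4. If attentive people still score lower, compare ages, since online panels are usually older than student samples and lure discrimination declines with age. Match the range or adjust for it.

For the existing data, exclude on engagement measures, never on the lure score itself, and report results both ways. Then pilot the fixes on about 20 people. If scores stay low, run the web version with a few people in the lab. Low scores there point to the software, key mapping or scoring, while normal scores suggest supervising sessions by video.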